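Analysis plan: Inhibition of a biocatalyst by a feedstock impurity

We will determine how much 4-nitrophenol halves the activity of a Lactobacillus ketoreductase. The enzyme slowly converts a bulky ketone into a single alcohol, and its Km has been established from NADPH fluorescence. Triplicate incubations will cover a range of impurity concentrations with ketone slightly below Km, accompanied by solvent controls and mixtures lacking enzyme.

Most analysts would first reuse the fluorescence assay. However, nitrophenol attenuates that signal, and background fading may outpace these slow, inhibited reactions. Recalibration cannot correct the resulting negative rates.

We will therefore stop incubations with cold acetonitrile at one time within the linear phase and quantify the alcohol by GC-MS, using internal and authentic standards. Blanks must be product-free. Yields, as percentages of solvent controls, will be fitted to 100/[1 + ([I]/IC50)^h], with slope factor h. Interference is unconfirmed here, so fluorescence will also be logged for comparison.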